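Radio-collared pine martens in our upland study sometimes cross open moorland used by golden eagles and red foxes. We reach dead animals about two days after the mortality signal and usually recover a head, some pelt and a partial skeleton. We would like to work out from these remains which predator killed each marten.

A carcass records a struggle followed by a meal. The meal removes wounded flesh, so wounds alone undercount kills. Feathers bitten from an attacker, however, can outlast it inside the jaws.

Therefore, before moving the head, note whether the jaws are shut, open them and search back to the throat. Photograph feathers, collect them with clean forceps and keep them dry, apart from ground finds. Have them identified, because martens eat birds and crows scavenge.

Skin may preserve the grip after muscle is gone. Swab wound edges for DNA, then skin the head and forequarters, checking beneath the nape and shoulders. Paired canine holes with crushing suggest a mammal. An unbroken skull or severed ribs cannot exclude an eagle, which may grip elsewhere and cut ribs while feeding.

Thus, talon punctures with hemorrhage indicate eagle predation. Eagle feathers in the mouth make it probable if nothing implicates another killer. Feeding damage alone means undetermined, and an empty mouth settles nothing. This reasoning extends only tentatively from Arctic foxes, so check tracks and any images, and report probable cases separately.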